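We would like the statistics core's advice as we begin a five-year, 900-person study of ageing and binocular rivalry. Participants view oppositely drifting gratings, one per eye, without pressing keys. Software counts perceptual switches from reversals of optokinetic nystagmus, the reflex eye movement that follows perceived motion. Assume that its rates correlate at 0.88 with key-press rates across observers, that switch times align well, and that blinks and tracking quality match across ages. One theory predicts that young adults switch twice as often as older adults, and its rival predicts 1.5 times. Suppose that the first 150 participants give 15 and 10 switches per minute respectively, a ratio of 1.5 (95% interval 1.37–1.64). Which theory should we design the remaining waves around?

At face value, 1.5 sits exactly on one prediction and the interval excludes the other. Sampling noise is an unlikely explanation, and matched blinks and tracking quality remove the obvious worry that older eyes are simply measured worse.

But these theories predict ratios of perceptual switches, and a ratio needs a true zero. With key presses, someone whose percept never changes presses essentially nothing. Would the software also count nothing? Eye velocity can reverse briefly during mixed perception, lapses of following or misclassified saccades, so it might have a background rate. The correlation of 0.88 cannot tell me, because adding a constant to everyone's rate leaves a correlation untouched.

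How much would matter? If both groups carry five extra counts per minute, the true rates are ten and five, exactly twofold. Even three extra counts give twelve over seven, about 1.7, which sits between the theories. So an error that is perfectly equal across ages still biases the comparison. Missing the same fraction of switches in both groups would cancel, and I can drop that concern.

Does the good alignment of switch times rule out extra counts? It would if nearly every detected reversal had a matching report. But reported switches can each have a well-timed reversal while other reversals fall between them. Five per minute would be half the older group's events, which is a lot, and I don't claim it is happening. Still, I have no absolute agreement figures to exclude a substantial offset, and another 750 people would only narrow the interval around the same possibly compressed value.

I would run a calibration in a subset of each age group, recording eye movements and key presses together during rivalry and during unambiguous replay with known switches. Replay estimates false and missed detections, while rivalry shows how many reversals go unreported. The ratio should then be recomputed with that uncertainty included.

My advice, held firmly, is to design around neither theory yet, and keep the remaining waves able to distinguish both until that calibration is in.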